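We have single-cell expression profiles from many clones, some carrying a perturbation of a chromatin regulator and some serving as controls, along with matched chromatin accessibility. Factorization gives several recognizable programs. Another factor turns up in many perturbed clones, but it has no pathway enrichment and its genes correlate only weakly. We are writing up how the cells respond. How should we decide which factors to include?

Keep the unexplained factor until you have tested it. When cells derepress different genes, NMF can pool them into one factor. An enrichment filter could then delete your commonest response, while a state name would imply uniformity.

1. Factorize both arms together and normalize usage to sum to one per cell.
2. Take each factor's top 20 genes and top 5% of cells with nonzero usage. Compute median cell-cell Pearson correlation in 200 samples of up to 100 cells.
3. For clones with at least 20 cells, measure dispersion as median distance to the clone centroid in 30 principal components. Calculate its Spearman correlation with median usage.
4. Permute each gene independently across cells, using 1,500 variable genes plus the factor's top 50. Refit 30 shuffles at the same rank and recompute both statistics, retaining the observed dispersions.

Unusually low similarity and high dispersion correlation indicate an axis of transcriptional variability, provided they survive depth matching, hold among perturbed clones, and gain support from higher ATAC peak entropy. If usage tracks quality, call it technical. Otherwise, leave it unresolved. Evidence so far covers only one regulator.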